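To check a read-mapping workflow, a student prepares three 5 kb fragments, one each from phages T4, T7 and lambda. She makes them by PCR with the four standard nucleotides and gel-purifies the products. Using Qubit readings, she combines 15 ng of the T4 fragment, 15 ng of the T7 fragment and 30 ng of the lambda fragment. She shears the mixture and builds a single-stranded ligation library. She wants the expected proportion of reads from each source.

Reads arise by sampling the pieces of DNA that acquire adapters. When pieces are of similar size, each source supplies them in proportion to its true mass. Write that mass as k × m, where m is the Qubit mass and k accounts for any under-reading. The expected proportion is then k × m divided by the sum of those products.

The factor matters for DNA extracted from wild-type T4 particles, whose glucosylated, hydroxymethylated cytosines appear to lower the Qubit reading about threefold. That DNA is severely lost in multiple displacement amplification but comes through single-stranded ligation fairly well, yielding some two to three and a half times its planned proportion.

Here, however, the T4 fragment was made by PCR with standard nucleotides. Copying preserves the sequence but leaves the modifications behind, so k is 1 for all three products and the expression reduces to m / Σm.

She should use the ordinary calculation. T4 and T7 should each receive about 15 / 60, or 25%, and lambda about 50%.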